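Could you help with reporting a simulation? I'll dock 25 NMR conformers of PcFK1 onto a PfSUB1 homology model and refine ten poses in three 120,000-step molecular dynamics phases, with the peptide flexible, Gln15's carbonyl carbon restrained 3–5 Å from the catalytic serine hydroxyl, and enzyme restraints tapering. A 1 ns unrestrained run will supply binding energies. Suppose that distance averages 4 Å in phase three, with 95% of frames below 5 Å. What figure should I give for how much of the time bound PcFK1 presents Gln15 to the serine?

I first need to ask what keeps that distance near 4 Å. The enzyme restraints taper, but as described, the restraint between Gln15 and the serine stays on through phase three. It penalises any excursion outside 3–5 Å, so a mean of 4 Å with 95% of frames below 5 Å is just what I would expect it to produce. Another accessible residue tethered in the same way could give much the same numbers. For the percentage to reflect the peptide's own preference, the restraint would have to be negligible beside thermal energy, which would defeat its purpose.

I also wonder whether the pull deforms the peptide or the pocket. It could, and I would check backbone geometry, disulphides and clashes. A flexible loop may accommodate it easily, though, and even a perfectly unstrained complex would not make the 95% informative, because departures were still prevented.

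Can the unrestrained run supply the figure instead? It does let Gln15 leave, but it starts from a pose selected and refined to have that contact. Loop rearrangements and changes of binding register commonly take tens of nanoseconds or far longer, so a wrong pose could easily survive for 1 ns. Rapid departure would count against a pose, whereas persistence would show only short-term stability within a homology model.

So I would give no figure for how much of the time bound PcFK1 presents Gln15 to the serine. I would put the 95% in the methods as restraint satisfaction, stating the bounds and force constant. Separately, I would report the distance trace and fraction of frames below 5 Å for each unrestrained run, labelled as persistence over 1 ns from a restrained starting pose. Estimating real occupancy would need much longer unrestrained or properly reweighted sampling that includes alternative poses, while mapping a cleavage site or substituting Gln15 would test the proposal experimentally.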